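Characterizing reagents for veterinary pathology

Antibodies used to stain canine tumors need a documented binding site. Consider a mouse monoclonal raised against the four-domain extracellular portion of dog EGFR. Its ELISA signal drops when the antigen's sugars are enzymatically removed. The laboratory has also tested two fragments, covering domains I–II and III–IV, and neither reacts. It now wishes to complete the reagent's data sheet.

The next plate should carry all four domains separately, together with both larger fragments and the full ectodomain. Failure on a two-domain piece does not clear its members, since one may bind strongly alone, even when produced in identical cells. Altered exposure or glycan processing might explain such behavior, but neither is proven. It has been seen with few antibodies, and whether it applies to this receptor must be tested.

When a domain reacts, prepare a panel in which each N-glycosylation site is disabled individually. Leave none out for carrying complex sugars, as these may be exactly what the antibody requires. Titrate the panel and express each curve's area as a fraction of the unmutated domain's area. Reduced fractions mark candidates.

Then return to the full ectodomain, because an isolated domain can be bound through glycans that the receptor as a whole does not need for recognition. Introduce the candidate changes singly and together, and also delete the region. If signal persists, the contact may be incidental or other sites may substitute. The data sheet should then state that the isolated domain binds and that the site on the intact receptor is unconfirmed.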